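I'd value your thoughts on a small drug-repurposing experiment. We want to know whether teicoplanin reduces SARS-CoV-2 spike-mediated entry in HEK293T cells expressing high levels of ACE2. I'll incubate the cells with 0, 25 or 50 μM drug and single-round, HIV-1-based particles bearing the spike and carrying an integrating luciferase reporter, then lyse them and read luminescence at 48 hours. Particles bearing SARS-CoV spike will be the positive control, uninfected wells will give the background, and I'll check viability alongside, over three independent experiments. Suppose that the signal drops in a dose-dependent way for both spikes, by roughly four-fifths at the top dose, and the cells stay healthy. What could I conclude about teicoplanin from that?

Your luciferase signal requires entry, reverse transcription, integration and expression, so it is worth asking whether teicoplanin could act after entry. Both particle types share the HIV-1 machinery, and the SARS-CoV control would fall either way. To explain your result, though, the drug would have to suppress those later steps about fivefold in healthy cells. Teicoplanin is a large glycopeptide of roughly 1.9 kDa that crosses membranes poorly, so it has much better access to the cell surface and endosomes than to reverse transcriptase or integrase. An effect of that size on the vector is unlikely, and your viability result argues against general toxicity. Matched VSV-G particles would be a cheap confirmation, and I would expect them to be largely spared.

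The more consequential limit is the entry route. HEK293T cells have little TMPRSS2, so even with abundant ACE2, both spikes rely mainly on endosomal uptake and cathepsin activation. A drug acting in that compartment should inhibit both, as you describe. Airway cells can activate spike through TMPRSS2 and bypass much of that pathway, so the effect could be considerably smaller there. This limits extrapolation without undermining the result in your cells.

You could reasonably conclude that teicoplanin reduces SARS-CoV-2 spike-pseudotyped transduction of ACE2-expressing HEK293T cells by about 80% at 50 μM without evident toxicity, most likely by inhibiting an entry step shared with SARS-CoV. The experiment would not identify the target, and two doses would not give a reliable IC50. It also would not establish clinical usefulness, since 50 μM is roughly 95 mg/L and teicoplanin is about 90% protein-bound in plasma. I would include VSV-G before formally claiming entry specificity, then run a fuller dose range in TMPRSS2-positive cells such as Calu-3.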